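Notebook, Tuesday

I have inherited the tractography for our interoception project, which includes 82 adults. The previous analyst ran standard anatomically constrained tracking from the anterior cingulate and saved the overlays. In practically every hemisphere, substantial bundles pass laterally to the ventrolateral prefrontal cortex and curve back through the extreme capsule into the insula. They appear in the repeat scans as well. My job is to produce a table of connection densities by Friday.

Weak fiber orientations can be consistent across people even where larger bundles overshadow them. That is why dividing each direction's amplitude by its across-subject standard deviation can help when anterior–posterior bundles in deep frontal white matter divert cingulate streamlines from lateral targets.

I would consider that if my insular and ventrolateral routes were scarce. But they already appear reliably, with the expected trajectories, so I have no missing pathway to rescue. I will leave the orientation distributions alone, calculate densities from ordinary probabilistic tracking, and fill in the table.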